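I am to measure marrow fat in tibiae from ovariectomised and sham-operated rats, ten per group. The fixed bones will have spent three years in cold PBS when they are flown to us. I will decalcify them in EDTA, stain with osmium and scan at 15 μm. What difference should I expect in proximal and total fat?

Ovariectomy ought to raise both. But I will be measuring the contents of a container long after it was collected, and assuming that nothing has left. Whenever a wall gives way, whatever escapes is scored as though it had never existed.

Here the wall is the cortex. Mouse tibiae stored for years and flown can split along the proximal shaft and lose marrow, although neither storage nor flight is a proven cause. Their proximal and total fat read low, while distal fat shows no detectable change. Rat cortex is thicker, so for my bones this is only a suspicion. If it applies, the expected rise could shrink into non-significance, with handsome distal staining to reassure me falsely.

So I expect the rise in intact bones, and must establish which those are. Before drawing contours, I will scroll through coded cross-sections with the faint cortex visible, looking for a split wall with missing or escaping marrow. Within each surgical group, I will compare ruptured with intact bones by region. If rats behave like mice, only the proximal and total values should be lower. My primary results for those two measures will come from intact bones alone.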